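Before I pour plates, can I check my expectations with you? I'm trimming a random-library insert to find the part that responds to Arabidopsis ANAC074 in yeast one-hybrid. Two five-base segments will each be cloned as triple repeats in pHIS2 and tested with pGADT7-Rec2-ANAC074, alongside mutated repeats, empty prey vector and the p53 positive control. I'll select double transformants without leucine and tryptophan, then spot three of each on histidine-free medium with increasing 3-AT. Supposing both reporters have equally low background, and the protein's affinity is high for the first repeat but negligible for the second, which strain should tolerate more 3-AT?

The fusion protein brings the GAL4 activation domain to whichever repeat it occupies, raising HIS3 transcription. Because 3-AT competitively inhibits the His3 enzyme, a cell making more enzyme can grow at a higher concentration. With equally low backgrounds, the difference in occupancy should therefore become a difference in tolerance.

If the work ended in a wrong answer despite clean controls, one place to look would be the step from yeast to plant. Empty vector, mutated repeats and p53 cannot show whether unfused ANAC074 binds the same sequence in Arabidopsis chromatin. However, sequence preference comes mainly from the NAC domain, and an attached activation domain is unlikely to reverse a gap between high and negligible affinity. This limits later claims about plant promoters without affecting the ranking on these plates.

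Another unseen step is the construction of the repeats. Joining five-base units creates new sequences across their junctions, and mutating the unit alters those too, so a junction site could pass every control. That is plausible with such short units, but it bears on which bases deserve the credit. The affinities here are stated for the repeats as built, so the prediction is unaffected. A single copy in different flanks would test whether the five bases suffice.

The strain carrying the first repeat with ANAC074 should tolerate more 3-AT. The second should stop growing at about the same concentration as its empty-vector control, as should the mutated first repeat if the mutation abolishes binding. Both strains may grow without 3-AT because HIS3 is slightly leaky, so the informative plates are those just above the concentration that suppresses background. The plates can be poured as planned.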